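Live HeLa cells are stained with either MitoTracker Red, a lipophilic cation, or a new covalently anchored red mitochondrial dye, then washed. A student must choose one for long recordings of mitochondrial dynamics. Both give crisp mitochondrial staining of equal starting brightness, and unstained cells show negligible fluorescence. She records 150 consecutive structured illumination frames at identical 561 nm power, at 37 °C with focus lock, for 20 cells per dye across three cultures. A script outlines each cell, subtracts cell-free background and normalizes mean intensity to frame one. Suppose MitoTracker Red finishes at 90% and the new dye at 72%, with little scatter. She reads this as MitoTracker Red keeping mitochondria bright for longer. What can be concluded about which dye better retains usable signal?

With matched starting brightness, identical illumination, focus lock and little scatter across three cultures, the gap between 90% and 72% is unlikely to be noise or drift. The unstained cells also rule out appreciable autofluorescence. So MitoTracker Red does retain more of what the script measures.

The script, however, averages over the whole cell, whereas following mitochondrial dynamics requires mitochondria to stand out from the cytoplasm. The whole-cell mean falls when dye bleaches or leaves the cell, but may barely change when dye moves from mitochondria into the cytosol. Subtracting cell-free background does not correct for this, because the displaced dye is still inside the outline.

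That matters because the two dyes are not equally free to move. The anchored dye should stay put, so its 28% loss probably reflects bleaching. A lipophilic cation accumulates according to membrane potential, and 150 structured illumination frames, each needing several exposures, could cause enough photodamage to depolarize mitochondria and release it. Some MitoTracker Red variants react with thiols, but that does not guarantee that all the dye is bound, and washing does not remove the free fraction held inside polarized mitochondria. Release could even relieve self-quenching and mask some bleaching. The crisp initial staining cannot exclude this, since it precedes the exposure.

A value of 90% could therefore describe either bright, sharp mitochondria or faded ones in a glowing cytoplasm. Reconstruction may suppress some diffuse light, but it does not make a whole-cell mean a dependable measure of contrast. Equally, leakage has not been shown, so you cannot yet declare the new dye better.

These numbers do not establish which dye retains more usable signal, but the existing recordings should. She should measure mitochondrial intensity above the adjacent cytoplasm through each series, using raw frames summed into widefield images, and choose the dye that keeps that contrast longer without the mitochondria swelling or fragmenting.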